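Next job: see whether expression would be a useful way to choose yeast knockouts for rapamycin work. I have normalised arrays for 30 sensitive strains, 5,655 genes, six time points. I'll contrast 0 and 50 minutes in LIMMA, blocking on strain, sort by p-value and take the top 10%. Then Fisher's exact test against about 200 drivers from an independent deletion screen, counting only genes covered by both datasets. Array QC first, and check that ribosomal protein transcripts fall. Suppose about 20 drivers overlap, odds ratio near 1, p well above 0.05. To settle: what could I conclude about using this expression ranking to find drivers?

My first thought is that standard array normalisation suits samples where most transcripts stay put, whereas rapamycin shifts much of the yeast transcriptome. That could distort individual fold changes, and falling ribosomal transcripts wouldn't exclude it. But it would have to demote drivers selectively to erase a strong enrichment, which seems unlikely, and this ranking is the very tool being evaluated.

Then I wonder about the 10% cutoff. With 200 drivers, chance predicts 20 hits, exactly what is seen. A threefold enrichment in the top 2% would mean about 12 hits there, leaving only eight where 16 are expected in the remainder. That is possible, but nothing suggests it, and a curve of driver recovery against rank would show it. Restricting the test to shared genes already handles essential genes missing from the deletion screen.

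I would conclude that this ranking picks drivers about as well as random selection, missing roughly 90% of them. The odds ratio's 95% interval would be roughly 0.6 to 1.6, so a modest benefit remains possible but a twofold one is unlikely. That makes sense, since genes needed for a drug response needn't change their transcription. I wouldn't choose knockouts from this list, though the result doesn't rule out other time points or sensitive-versus-resistant contrasts.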